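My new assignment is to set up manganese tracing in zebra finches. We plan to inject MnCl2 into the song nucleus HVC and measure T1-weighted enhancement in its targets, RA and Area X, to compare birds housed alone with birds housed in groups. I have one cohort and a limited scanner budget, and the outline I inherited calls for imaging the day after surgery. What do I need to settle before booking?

I don't know that both targets will still be at strength after a day. In male mice injected in the anterior cingulate, the thalamic reticular nucleus and locus coeruleus enhance by 6 h and fade by 24 h while other regions gain. That doesn't establish anything about finches, but it tells me to check, because an early housing effect could slip past me. Wiring won't give me the answer, since the mouse striatum gets direct input and keeps gaining enhanced volume.

I'll pilot both groups before injection and at 30 min, 6 h and 24 h. After alignment and intensity normalization, I'll average a 0.3 mm cube per target per side, divide by its 30 min value and compare the delayed ratios. Volume gets reported separately. Near a ventricle, I'll also look for enhancement in fluid and lining, which would leave the route unresolved.

Is this sure to work? No. These times aren't proven best even in mice, they can't locate a peak, and a briefer signal could escape them. They are a sensible first attempt. I'll book all four, and drop 6 h only if both targets hold or gain.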